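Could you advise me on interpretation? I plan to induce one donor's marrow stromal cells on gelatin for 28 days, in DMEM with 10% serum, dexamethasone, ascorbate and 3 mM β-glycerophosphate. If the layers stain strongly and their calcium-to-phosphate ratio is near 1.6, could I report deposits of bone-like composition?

Yes, after one look at your supply of raw material. Overfeeding a growing solid can increase its bulk while spoiling its composition. With the customary 10 mM supplement, surplus phosphate can precipitate nonspecifically and pass for bone mineral, although laboratories disagree on this and each should check its own ratio.

That requires a large surplus. Even complete hydrolysis of your supplement gives only about 4 mM total phosphate, and at your dose either phosphate source gives a ratio approaching bone's 1.63. Direct sodium phosphate gives steadier exposure for comparing donors or markers, but no demonstrably better mineral. Keep your medium, measure the ratio as planned, and report that result as bone-like composition.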